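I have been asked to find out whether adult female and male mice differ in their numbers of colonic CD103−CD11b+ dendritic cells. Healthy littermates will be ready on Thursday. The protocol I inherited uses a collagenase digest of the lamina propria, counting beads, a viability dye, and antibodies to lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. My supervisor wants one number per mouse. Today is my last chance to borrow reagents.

What would that number actually contain? With this panel I would be counting some macrophages too, because the colon has an atypical kind that is CD24+ and negative for CD64. Borrowing F4/80, CD88 or CX3CR1 would not expose them, as they lack those as well.

They do express CD14, but so does a Th17-inducing dendritic cell subset that I want to keep. Together the two account for around 30% of the gate. I therefore need CD14 and CD26, each in its own channel.

After my usual gates, I will plot that pair, placing the boundaries with staining controls, CD103+ dendritic cells (CD14−CD26+) and ordinary macrophages (CD14+CD26−). Both CD26+ populations count as dendritic cells, while CD14+CD26− events go in a macrophage column.

My number is then the parent gate count multiplied by the fraction in the two CD26+ gates. I cannot just subtract 30%, since that includes real dendritic cells and the proportion could differ between animals. I must also cut the same region from everyone, because the mixture changes along the colon.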